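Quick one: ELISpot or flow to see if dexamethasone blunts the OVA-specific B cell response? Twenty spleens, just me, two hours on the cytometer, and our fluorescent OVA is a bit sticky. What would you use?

I'd use ELISpot. Twenty spleens in two hours leaves little time to collect rare events, and sticky OVA could swamp a reduced response.

Coat PVDF plates overnight with OVA at 10 µg/ml, block, and plate four threefold dilutions from 500,000 cells per well in duplicate. Incubate overnight and detect IgG, including uncoated wells and a naive spleen. Five to seven days after a boost is a good harvest time.

Count each spleen and report spots per spleen as well as per million, since dexamethasone shrinks spleens and frequencies can mislead. Save serum for an anti-OVA ELISA.

Flow is better if you need germinal centre or memory cells, which direct ELISpot misses. In that case, titrate OVA in two colours and gate on double positives.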